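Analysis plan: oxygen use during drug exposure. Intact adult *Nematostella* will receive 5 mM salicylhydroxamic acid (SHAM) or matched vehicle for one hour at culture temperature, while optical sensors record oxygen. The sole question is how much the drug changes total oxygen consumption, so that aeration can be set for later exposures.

The analysis will compare SHAM directly with vehicle. That contrast misleads when read as alternative oxidase's share of respiration, since SHAM can double or triple consumption in unstressed anemones. Here no share is sought, and a change in either direction answers the question. Because laboratories report differing responses, the direction will be checked in our animals with a two-sided test. We will subtract animal-free blanks, normalize to body size, and report SHAM minus vehicle with its sign and 95% confidence interval as the drug's net effect.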